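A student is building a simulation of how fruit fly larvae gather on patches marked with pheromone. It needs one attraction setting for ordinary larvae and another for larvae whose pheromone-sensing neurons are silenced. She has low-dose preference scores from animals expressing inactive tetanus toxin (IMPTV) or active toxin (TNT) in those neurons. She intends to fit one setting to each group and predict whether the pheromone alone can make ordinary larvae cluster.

Fit the ordinary setting to larvae that express neither toxin.

**1. Why could her original fit mislead her?**

Expressing IMPTV can lower attraction partway toward the silenced level. A simulation fitted to that score would inherit the impairment and could wrongly suggest that the pheromone is too weak to gather larvae.

**2. What should she measure?**

She should test larvae carrying UAS-TNT and the driver's empty landing site alongside both toxin groups, matching background and dose. Each plate is scored as (stimulus time − control time)/total time. The empty-site mean, B, calibrates ordinary larvae. With I for IMPTV and T for TNT, she should estimate B − I, I − T and B − T with Tukey intervals. Only I − T is attributable to synaptic block, assuming similar expression.

**3. Could she simply scale up her existing score?**

No, because the shortfall depends on the driver, stimulus and dose, and is sometimes absent. Without B, she must say that her prediction describes IMPTV-expressing larvae and that ordinary larvae may cluster more strongly.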